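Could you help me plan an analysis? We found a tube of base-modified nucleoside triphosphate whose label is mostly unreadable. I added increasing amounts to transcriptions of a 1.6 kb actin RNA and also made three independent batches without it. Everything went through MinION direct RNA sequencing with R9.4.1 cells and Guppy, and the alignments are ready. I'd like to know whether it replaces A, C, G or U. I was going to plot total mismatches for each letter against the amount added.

That plot will show dose response, but don't name the nucleotide from it. On your platform, U is the most error-prone base, and even a cytidine analog can make its curve climb fastest, with or without background subtraction.

Work site by site instead. Calculate mismatches / (matches + mismatches) at each coordinate and subtract that coordinate's average in your three plain batches. Let their disagreement set your noise floor and required depth. Sort the differences, then tally reference letters in the top and bottom 5%, roughly 80 sites apiece. Your candidate is the letter overrepresented at the top against both the bottom and the full actin sequence. It should survive different cutoffs and disappear when you compare plain batches with each other.

For support, check whether indels grow with dose and how much dwell changes in five-base windows centered on that letter.

You won't be able to tell two cytidine analogs apart, and a 2′-O-methyl nucleotide could mislead you. This approach has had little validation, so run a clearly labeled analog through it too.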